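You might assume that an enzyme with a wrecked signal sensor must stay off. Yet in leaves, sensor mutants of the bacterial enzyme ThsA can switch on, drain the metabolite NAD+ and kill tissue, possibly because the sensor also normally restrains the enzyme.

Or consider depleting Sec22b to close one transport route in immune cells. A class of endosomes can nearly vanish too, possibly through misrouting, so poor antigen presentation may be blamed too heavily on that route. The mechanisms differ, but both interventions reach beyond their targets.

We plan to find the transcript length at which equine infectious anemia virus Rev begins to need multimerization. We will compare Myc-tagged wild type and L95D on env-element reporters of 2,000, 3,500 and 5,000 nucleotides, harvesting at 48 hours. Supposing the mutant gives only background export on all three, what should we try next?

Uniform failure should make you suspect that our tool overreaches too. Unlike ThsA, it loses activity, so Sec22b is the closer match, and our counterpart of the missing endosomes is well established: L95D loses nuclear localization. We would wrongly conclude that every length needs multimers equally.

Shortening the reporters further won't help, because L95D fails even on tolerant RNAs. Change the protein. Give L95D a C-terminal SV40 nuclear localization signal, or use the milder E109K, which localizes normally. Confirm nuclear staining and repeat the series. The shortest reporter should recover while the longest stays impaired, and the middle one needs its own measurement, since there is no universal cutoff.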